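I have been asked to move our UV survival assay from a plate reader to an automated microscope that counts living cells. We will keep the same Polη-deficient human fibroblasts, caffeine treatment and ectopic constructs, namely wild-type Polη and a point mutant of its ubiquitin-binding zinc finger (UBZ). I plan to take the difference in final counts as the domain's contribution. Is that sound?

Better counting will not fix my comparison. In these cells the point mutant can accumulate poorly on chromatin and leave far fewer survivors than a nuclear-targeted truncation without the UBZ, so I could overlook substantial protection.

I need wells expressing residues 1–511 plus a C-terminal nuclear localization signal, with expression and targeting matched, and sister dishes for chromatin fractionation. The truncation loses other things too, so it cannot supply the domain's true contribution either. I will run both designs and, if they diverge, report that the requirement varies with the construct.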